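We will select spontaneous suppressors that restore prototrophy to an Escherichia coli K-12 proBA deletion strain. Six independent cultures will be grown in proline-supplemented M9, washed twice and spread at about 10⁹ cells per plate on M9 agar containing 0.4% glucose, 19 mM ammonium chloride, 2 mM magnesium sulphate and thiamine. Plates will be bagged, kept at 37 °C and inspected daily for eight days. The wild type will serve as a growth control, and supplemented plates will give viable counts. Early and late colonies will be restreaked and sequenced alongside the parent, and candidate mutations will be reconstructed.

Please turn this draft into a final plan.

A proBA deletion cannot revert, so this selection depends on another source of glutamate semialdehyde for ProC. Arginine biosynthesis offers one. Reduced ArgD activity lets N-acetylglutamate semialdehyde accumulate, and ArgE can deacetylate it to the missing intermediate, while other transaminases maintain some arginine synthesis. Because a loss of function would suffice, I think colonies are likely at 10⁹ cells per plate. Added arginine would close this route through feedback inhibition and repression, but your medium contains none.

The wild type makes proline directly, so its growth shows that the plates are sound without predicting how quickly a bypass mutant will appear. Slow suppressors would be at risk in a short incubation, but eight days in bags gives them reasonable time without drying the agar. Likewise, the supplemented plates count cells present at plating, whereas the selective lawn might divide a little on residual proline and produce new mutants. Two washes limit that growth, and it would matter chiefly for estimating a mutation rate, which is not your aim. A late colony could be either slow or newly arisen, and is useful either way.

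Dying cells or proline-excreting neighbours could feed false positives, but these should fail when restreaked on the selective medium. A wild-type contaminant would survive restreaking, only to reveal intact proBA on sequencing. Independent cultures separate recurrent mutations from siblings, while the sequenced parent and reconstruction separate causes from passengers.

The draft can stand as the final plan. Grow the six cultures, wash twice, plate on the stated M9 agar with the growth control and viable counts, and inspect daily for eight days at 37 °C. Restreak early and late colonies from each culture, sequence them with the parent, and accept as suppressors those mutations that restore proline-free growth when rebuilt in the deletion strain.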